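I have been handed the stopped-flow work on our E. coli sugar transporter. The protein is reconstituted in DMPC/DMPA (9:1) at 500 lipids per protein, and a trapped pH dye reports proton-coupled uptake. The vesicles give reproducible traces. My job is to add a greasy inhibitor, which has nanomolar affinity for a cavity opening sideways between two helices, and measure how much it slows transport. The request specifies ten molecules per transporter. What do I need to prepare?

Each trace will reflect the transporters left unblocked after the compound has entered the bilayer and found the cavity. So my rates depend on the lipids as well as the affinity. In DMPC/DMPA, I should provisionally expect a tenfold excess to look like solvent alone. Such lipids can demand roughly 30 times more compound than a native-like mixture, possibly because it penetrates them poorly. That estimate rests on thin evidence, so I need to check it here.

I will make a second batch in POPE/POPG (4:1), also at 500 lipids per protein. I will titrate both from equimolar to at least 300-fold, preincubate for one hour at room temperature, and divide each rate by its own batch's solvent control.

The maximum membrane mole fraction is R/(R + L), with R inhibitors and L lipids per protein. My top dose gives 300/800, or 38%, where leaky vesicles could pass for blocked transport. I will therefore use whichever lipids allow inhibition at a low dose, after confirming that they preserve uninhibited uptake.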